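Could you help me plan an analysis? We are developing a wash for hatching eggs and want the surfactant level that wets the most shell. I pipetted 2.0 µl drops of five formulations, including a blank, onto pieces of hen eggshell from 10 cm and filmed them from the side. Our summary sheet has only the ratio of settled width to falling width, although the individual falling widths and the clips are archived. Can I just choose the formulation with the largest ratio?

Each falling width comes from a silhouette, which includes any air picked up in the pipette. Surfactant helps bubbles survive, so your richer washes may look larger while holding the same 2.0 µl. Their ratios could then be lower even if they wet more shell. I would work back to areas.

1. Multiply every ratio by that same drop's archived falling width to recover its footprint diameter D. Using one nominal width would preserve the error.
2. Check that the footprints were read at the same time after settling. Calculate A = πD²/4, which assumes round patches, and choose on A, noting what each extra dose gains.
3. If you want a ratio, divide D by the diameter of the liquid alone, (6V/π)^(1/3) = 1.56 mm.
4. Replay the clips to look for bubbles, especially where drops are oversized compared with the blank. If large drops look clear, verify the volume by weighing.
5. Rerun the comparison on bubble-free drops.

The bubble evidence is qualitative and comes from leaf work with one surfactant, so let your clips show whether it applies.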